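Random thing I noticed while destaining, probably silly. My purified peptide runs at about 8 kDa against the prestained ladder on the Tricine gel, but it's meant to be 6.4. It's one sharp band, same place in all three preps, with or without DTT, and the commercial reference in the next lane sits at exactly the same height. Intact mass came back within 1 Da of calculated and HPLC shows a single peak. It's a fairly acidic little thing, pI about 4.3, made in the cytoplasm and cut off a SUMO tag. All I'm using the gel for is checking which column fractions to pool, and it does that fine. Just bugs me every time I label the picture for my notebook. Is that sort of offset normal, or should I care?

That offset is entirely normal, and you don't need to care. The intact mass is within 1 Da, HPLC shows one peak, and the commercial reference runs at the same height, which together are much better evidence of identity than a position against a ladder.

A couple of ordinary effects account for it:

- Acidic peptides tend to bind less SDS than average, so they migrate more slowly and look bigger. With a pI of 4.3, that's the likeliest reason.
- Small peptides follow the usual relationship between size and mobility only loosely, because their individual composition and shape matter more.
- Prestained markers carry dye that changes their mobility, so their stated sizes are approximate and vary with the gel and buffer system.

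Your results also dispose of the things that might otherwise be worth chasing. Leftover SUMO or a miscleavage would have shown up in the mass, and a disulfide-linked dimer would have shifted with DTT. An unstained peptide ladder might move the apparent size a little, but it wouldn't change which fractions you pool, so I wouldn't buy one for this.

For the notebook, label the band something like "6.4 kDa peptide (confirmed by MS; runs at about 8 kDa, as does the reference)". Keep one good picture with the reference lane beside it for anyone who asks, and carry on pooling as you are.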